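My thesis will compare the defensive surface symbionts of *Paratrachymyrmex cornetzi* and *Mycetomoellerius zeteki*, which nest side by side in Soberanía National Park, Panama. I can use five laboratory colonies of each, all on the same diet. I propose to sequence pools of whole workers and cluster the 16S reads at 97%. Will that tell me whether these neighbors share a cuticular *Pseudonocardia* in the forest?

No, it could make different associations look shared. Wild *P. cornetzi* carries abundant *Pseudonocardia* on its chest plates. Wild *M. zeteki* shows none there but can carry it in the gut, and the two forms merge at 97%. Captive *M. zeteki* can also have plate bacteria unseen in the forest, including *Amycolatopsis* and, judging from very few individuals, *Pseudonocardia*. A common diet does not fix that.

I would proceed this way:

1. Preserve newly emerged workers and foragers of both species beside their forest nests.
2. Dissect plates and guts, and sequence them separately with blanks, without a culture step.
3. Compare exact sequences and relative abundances within each compartment. Sequence the remaining cuticle too before making claims about the whole surface.

If you later need captive stand-ins, compare all three compartments with field-preserved workers from the same colonies. Accept them for *Pseudonocardia* presence and location only if sequence, site and approximate relative abundance agree. For this thesis question, decide whether the species share a cuticular symbiont from the forest samples.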